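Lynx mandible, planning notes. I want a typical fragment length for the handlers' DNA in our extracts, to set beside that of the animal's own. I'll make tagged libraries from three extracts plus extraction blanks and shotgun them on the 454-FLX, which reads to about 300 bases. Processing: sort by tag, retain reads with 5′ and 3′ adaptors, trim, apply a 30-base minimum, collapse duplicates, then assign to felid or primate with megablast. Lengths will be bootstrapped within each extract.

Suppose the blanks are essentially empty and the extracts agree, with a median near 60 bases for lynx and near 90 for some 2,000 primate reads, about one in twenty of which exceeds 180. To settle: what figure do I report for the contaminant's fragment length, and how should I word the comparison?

Report a median of about 90 bases for the contaminant, with the bootstrap interval for each extract. Suggested wording: "Among sequenced inserts of at least 30 bases, primate fragments, presumably from handlers, had a median length of about 90 bases, roughly 1.5 times the 60-base median for lynx. The difference was consistent across three extracts, and blanks were essentially empty."

Requiring the 3′ adaptor drops any insert too long to read through, so could I be cutting off the long human molecules? To move the median much, a substantial share of the library would have to lie beyond the limit, roughly 250 bases after allowing for tag and adaptor. The reads would then still be plentiful as they approached it. Instead, half exceed 90 and only 5% exceed 180, so the distribution is dying away well before the cutoff. Extending that decline puts roughly 1% beyond reach, and restoring those would shift the median by about a base. That is negligible beside a 30-base difference, so the figure needs no correction.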